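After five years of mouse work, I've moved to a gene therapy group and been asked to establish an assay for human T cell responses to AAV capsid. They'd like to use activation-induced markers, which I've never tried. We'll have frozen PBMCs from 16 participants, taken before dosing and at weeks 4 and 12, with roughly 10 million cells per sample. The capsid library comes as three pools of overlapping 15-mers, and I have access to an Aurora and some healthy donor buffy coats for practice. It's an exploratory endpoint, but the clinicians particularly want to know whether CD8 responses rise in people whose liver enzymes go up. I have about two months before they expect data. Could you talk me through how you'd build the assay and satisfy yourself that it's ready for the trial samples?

I'd build a 24-hour assay and qualify it around weak CD8 responses, since capsid-specific cells are often scarce in blood.

1. In weeks 1 and 2, titrate viability dye, CD3, CD4, CD8, CD14/CD19, CD69, CD137, OX40, CD45RA, CCR7, TCRγδ, Vα7.2 and CD161 on stimulated cells. From live CD3+ cells, exclude γδ and MAIT (Vα7.2+CD161-high) cells, then score CD69+CD137+ CD8s and OX40+CD137+ CD4s. IFN-γ from true responders can activate those lineages by 24 hours, and most MAIT cells express CD8, so they could mimic a weak CD8 response that survives DMSO subtraction.
2. In weeks 3 and 4, screen frozen buffy coat PBMCs. Rest for four hours, then plate a million per U-bottom well in 5% human AB serum medium. Run three pools (1 µg/mL per peptide), duplicate matched DMSO, CEF peptides and a smaller PHA well. That fits 70% recovery. The bystander contribution with capsid and these markers is uncertain, so compare results with and without the exclusions.
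3. In weeks 5 and 6, test three donors on three days, aiming for CVs below 30% on clear responses. Dilute stimulated CEF responders into unstimulated autologous cells to estimate sensitivity. Lock gates and criteria, for example 80% viability, 50,000 conventional CD8 events, and positivity at threefold background with 20 excess events.
4. In weeks 7 and 8, run each participant's visits together with a reference donor, blinded to liver enzymes.

If CD8 sensitivity disappoints, use IFN-γ ELISpot, the usual AAV assay, though it needs depletion to assign subsets and may also count bystanders.

Plot background-subtracted changes against ALT descriptively, and get steroid dates. Steroids and recruitment to the liver can both hide responses in precisely the participants your clinicians care about.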